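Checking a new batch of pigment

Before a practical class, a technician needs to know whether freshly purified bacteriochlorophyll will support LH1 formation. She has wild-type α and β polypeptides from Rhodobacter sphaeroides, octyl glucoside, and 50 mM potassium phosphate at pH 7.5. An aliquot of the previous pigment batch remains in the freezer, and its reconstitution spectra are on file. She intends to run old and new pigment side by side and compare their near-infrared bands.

This plan is sound. Buffer choice becomes a concern when weakly assembling engineered polypeptides are tested for a calcium requirement. Their calcium-free assembly may vanish at an ionic strength around 0.06 M, although that figure has limited support and should be checked for each construct by varying the salt. Phosphate at 50 mM is about twice as high, and it also precipitates calcium. Here, however, the polypeptides are a wild-type pair that assembles well in phosphate, and no calcium is involved. The standard procedure applies.

First, dissolve equal amounts of the α and β polypeptides in octyl glucoside, and bring the mixture to 0.9% detergent with the phosphate buffer. Divide it in two so that both pigments meet the same protein preparation.

Second, measure the concentration of each pigment stock by absorbance. Add the same amount of old pigment to one portion and new pigment to the other, keeping solvent volumes small and equal. Work in dim light, because bacteriochlorophyll degrades readily.

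Third, record a spectrum of each portion. Dilute the detergent to 0.75% and then to about 0.64%, scanning at each stage. Free pigment absorbs near 777 nm, and its band should give way to the subunit band near 820 nm. Note which dilution gives the most B820, and keep the two portions at the same detergent concentration.

Fourth, cool both to 4 °C and scan until the LH1 band near 870 nm stops growing.

Finally, compare the amounts of B820 and LH1 relative to free pigment, and then compare peak positions. Accept the new batch if it matches the old within the normal variation between repeats. If only the new batch performs poorly, examine its purity and concentration. If both fall short of the filed spectra, examine the shared polypeptides and detergent. The class can keep its usual phosphate buffer.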